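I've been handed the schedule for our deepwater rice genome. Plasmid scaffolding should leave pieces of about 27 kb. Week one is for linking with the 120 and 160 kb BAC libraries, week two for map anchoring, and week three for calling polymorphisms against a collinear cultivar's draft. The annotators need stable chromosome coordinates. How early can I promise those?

Coordinates are only stable if local order is, and this timetable moves from small pieces straight to links four to six times their size. Links like that miss next-door pieces, which get strung into rival chains across the same region, each padded with gaps.

So week one would give me bloated, interleaved super-scaffolds, no matter how many BAC ends we have. If I froze coordinates after week two, the annotators would be working on positions that we'd later have to withdraw.

The alignment planned for week three must move to the front, where it can provide the missing medium-range joins. I'll connect scaffolds that anchor uniquely and consecutively on one scaffold of the draft, asking for two pieces of evidence each. Only order, orientation and rough gaps carry over, so our polymorphisms stay real. Week two is then for BACs, 120 kb first, and week three for anchoring. I'll offer coordinates for week four, provided that total span and marker order look right.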